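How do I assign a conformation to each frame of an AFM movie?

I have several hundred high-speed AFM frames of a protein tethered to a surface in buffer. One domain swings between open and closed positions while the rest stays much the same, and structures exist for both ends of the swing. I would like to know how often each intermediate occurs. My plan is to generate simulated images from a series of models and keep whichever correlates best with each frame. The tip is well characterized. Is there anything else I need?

Best answer: Yes, you need to allow for the molecule moving between scan lines. Each line records a slightly different pose, which makes the outline ragged. Correlation counts every pixel equally, so a wrong model that fits those edges can beat the right one, exaggerating tilt and conformational diversity. Knowing the tip and restricting tilt will not cure this. Instead, train a classifier on images containing that motion.

1. Run molecular dynamics from points along the swing. Cluster the snapshots, aiming for RMSD below 2 Å within states and above 3 Å between them. Keep thousands of snapshots for training.
2. Render clean images at your pixel size, randomizing position, plausible orientation, tip radius (1–3 nm) and half-angle (5–30°).
3. Most importantly, render a distorted partner for each, line by line. Give every line a fresh Gaussian displacement from the initial pose, with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm of white noise.
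4. Raise the jitter until it covers your most ragged frames. Too much is safer than too little.
5. Train a vision transformer with a state classifier and denoising decoder on min–max-scaled images. Minimize 100 × mean squared error against the clean image plus classification cross-entropy. Allow at least a million images and a few GPU-days.
6. Zero the background of your frames, center, crop and classify them. Only then obtain orientation, by fitting the assigned state's central structure to the denoised image.

Test on distorted images from held-out trajectories, and merge states that get confused. Experimental support is thin, so check that denoising preserves shape, attention falls on the swinging domain, tilts are plausible and populations match independent evidence. High entropy, −Σp ln p over the state probabilities, may indicate a conformation you never sampled.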